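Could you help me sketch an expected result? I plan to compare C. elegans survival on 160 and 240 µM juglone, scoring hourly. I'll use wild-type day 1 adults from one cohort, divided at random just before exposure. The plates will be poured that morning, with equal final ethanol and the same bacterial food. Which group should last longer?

Solvent toxicity often muddles a dose comparison, but your ethanol is matched.

What catches my eye is that a single early time point represents the animal. That can mislead when a trait rises and then falls. On juglone, resistance can peak near day 3, and day 1 adults can fare worse than day 12 adults, for reasons still unsettled. Comparing just those two would make aging look protective. Labs' findings vary, so anyone comparing ages should check several, with more than one stressor.

That error needs an age difference between the groups, however, and you have none. One cohort split just before exposure puts both groups at the same place on the age curve, whatever its shape. Any day 1 sensitivity is shared.

Draw the 240 µM curve falling earlier than the 160 µM curve, leave the time axis schematic, and run the experiment on day 1 adults as planned.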